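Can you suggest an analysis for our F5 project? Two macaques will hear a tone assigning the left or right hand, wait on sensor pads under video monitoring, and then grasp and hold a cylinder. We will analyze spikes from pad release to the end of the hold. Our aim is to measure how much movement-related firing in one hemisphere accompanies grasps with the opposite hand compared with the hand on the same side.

The first thing most people would do is align spikes to movement onset and compare the two hands, and that is right for your question.

This task needs extra care when hand tuning during the wait is to be read as planning. Trials that satisfy a strict stillness criterion can contain minute movements that signal the instructed hand, something so far seen in a single macaque. Those movements are one possible source of brief tuning after the cue, so a planning claim calls for trying to decode the instruction from each animal's continuous motion. Your window opens at pad release, however, and firing that accompanies movement is exactly what you want to measure.

1. Keep correctly completed trials, using your normal sensor and video criteria to reject false starts and wrong-hand responses.

2. Align spikes to pad release for the reach and to cylinder contact for the grasp and hold. Define these epochs the same way for both hands.

3. Divide each spike count by its epoch's duration, so that a slower hand doesn't gain spikes merely by taking longer.

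4. For each neuron and epoch, calculate (C − I)/(C + I), where C and I are the mean rates for the contralateral and ipsilateral hands. Positive values indicate a contralateral preference. Omit epochs in which the neuron is silent for both.

5. Test each difference by permuting hand labels across trials, and correct for multiple comparisons.

6. Show the distribution of indices and the fraction of selective neurons for each monkey before pooling them.

Decoding the hand from motion in this window would only confirm that the instructed hand moved, and trying to match that motion away would remove the contrast you are studying. Go ahead with the direct comparison, and report the differences as hand selectivity during grasp execution.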